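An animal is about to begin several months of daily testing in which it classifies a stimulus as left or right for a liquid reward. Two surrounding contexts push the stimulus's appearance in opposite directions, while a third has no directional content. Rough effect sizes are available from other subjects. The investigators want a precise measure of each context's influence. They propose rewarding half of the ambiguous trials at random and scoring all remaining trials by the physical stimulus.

**Question 1. What will the proposed rewards teach?**

They will teach the animal to oppose the illusion. Although the random trials favor neither answer, mistakes on scored trials cluster on one side in each context. Moving the criterion separately for each context therefore increases earnings, and the measured effect can fade over tens of sessions with perception unchanged. Rewarding all or none of the ambiguous trials preserves that asymmetry.

**Question 2. What should the investigators do instead?**

They should make the rewarded answer change where the percept changes. After training to stable, unbiased performance in the neutral context, they interleave all three and fit one model:

Pr(right) = λ + (1 − 2λ)Φ((x − P_c − D)/S_c).

In it, x denotes the stimulus, Φ the cumulative normal, λ lapses and S_c sensory noise. Each context has its own perceptual shift P_c. Holding the neutral shift at zero identifies D, the decision bias common to all.

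To steady early estimates, they assign P_c Gaussian priors from the other subjects, D a Gaussian centered on zero, and S_c gamma priors. Boundaries begin each session at the prior means and, once every condition has occurred, follow P_c's posterior mean trial by trial. "Right" pays above the boundary and "left" below, with stimuli centered there if feasible. Omitting D keeps a mere response preference costly.

Between sessions, they rebuild the priors through hierarchical regression on display settings, choosing widths that cover predictive uncertainty and day-to-day variation.

**Question 3. How far can the result be trusted?**

Direct support is slim, so checks matter. Beforehand, the code should recover simulated learners' known biases within a session, including when priors miss by two standard deviations. Later, daily estimates minus a time-independent model's predictions should show no shrinking trend across sessions. Even then, accuracy requires that neutral perception is unbiased, D really is shared, estimation outruns criterion learning, and the animal has not already learned to compensate.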